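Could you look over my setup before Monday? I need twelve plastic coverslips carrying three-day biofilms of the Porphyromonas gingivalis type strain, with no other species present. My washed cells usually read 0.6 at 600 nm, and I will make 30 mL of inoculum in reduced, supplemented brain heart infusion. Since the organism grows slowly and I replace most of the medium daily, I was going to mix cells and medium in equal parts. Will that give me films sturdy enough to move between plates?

Use far fewer cells. Your mixture would read 0.3, and seeding that heavily can give less biofilm or none. Aim for 0.01, which takes hold well even with daily medium replacement. You need 0.01 × 30 ÷ 0.6 = 0.5 mL of cells plus 29.5 mL of medium.

Should the broth grow cloudy while the plastic stays bare, test 0.003 before going higher. This pattern is one laboratory's unquantified experience, so include spare coverslips at lower and higher densities and compare their blank-corrected crystal violet staining after rinsing.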